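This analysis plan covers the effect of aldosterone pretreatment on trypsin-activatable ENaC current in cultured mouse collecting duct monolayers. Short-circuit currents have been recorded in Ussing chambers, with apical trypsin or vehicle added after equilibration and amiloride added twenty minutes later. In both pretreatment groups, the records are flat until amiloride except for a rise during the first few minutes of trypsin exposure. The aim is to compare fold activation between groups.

The primary outcome will be the ordinary ratio of plateau to baseline current. That ratio becomes unreliable when a protease response peaks and declines, or when current increases without treatment, as occurs in whole-cell recordings from microdissected tubules. Such data call for repeated amiloride cycles, a common early reading and subtraction of time-matched control ratios. Here, the vehicle records are flat and the stimulated current persists, so the plateau is well defined and needs no drift correction.

For each filter, we will average the current over the last minute before trypsin or vehicle and over the last minute before amiloride. We will subtract the current remaining in amiloride from both averages, then divide the later value by the earlier one.

Ratios will be compared between pretreatment groups, with independent cultures as the unit of replication and vehicle filters displayed alongside. Absolute currents will also be reported, because a higher baseline can lower the ratio without reducing the added current. Results will be described as trypsin-activatable current, since they do not give the fraction of incompletely cleaved channels.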